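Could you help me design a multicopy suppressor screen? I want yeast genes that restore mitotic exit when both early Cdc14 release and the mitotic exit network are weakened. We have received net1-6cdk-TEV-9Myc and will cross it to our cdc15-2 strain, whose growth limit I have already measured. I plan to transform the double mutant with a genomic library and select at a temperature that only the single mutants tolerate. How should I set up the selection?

Rebuild the allele without its tag first, because your selection window may depend on it. Tagged net1-6cdk reportedly worsens cdc15-2, whereas untagged net1-6cdk suppresses it. A tagged wild type cannot exclude effects requiring both tag and mutation.

Amplify only the substituted region, use it to replace a counterselectable cassette at native NET1, and sequence the whole gene through its stop codon. Cross, then spot doubles beside singles below and above the cdc15-2 limit. Screen only if enhancement remains. The reversal rests partly on unpublished work, so include tagged doubles for comparison.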